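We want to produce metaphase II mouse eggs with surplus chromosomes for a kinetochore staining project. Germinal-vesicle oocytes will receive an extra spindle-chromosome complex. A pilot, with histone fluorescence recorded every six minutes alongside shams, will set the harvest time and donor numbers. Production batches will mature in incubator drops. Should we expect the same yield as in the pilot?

Your forecast comes from cells under repeated measurement, but applies to cells left alone. Measurement can add a stress that an already challenged specimen handles badly. In chilled plants, frequent flashes used to monitor photosynthesis seem to depress it, and the cold gets the blame.

For you, transfer is the challenge and fluorescence recording the added stress. The pilot may therefore understate production yield, leading you to order too many mice. Evidence for this is limited, so I can't offer a correction factor.

Nor can your filmed shams supply one, because added chromosomes may make oocytes more sensitive to imaging than shams are. Leave half of both pilot groups unfilmed, with the same reporter, medium and timing. Score polar bodies in all four sets together, confirm segregation by spreads, and base donor numbers on the unfilmed recipients.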